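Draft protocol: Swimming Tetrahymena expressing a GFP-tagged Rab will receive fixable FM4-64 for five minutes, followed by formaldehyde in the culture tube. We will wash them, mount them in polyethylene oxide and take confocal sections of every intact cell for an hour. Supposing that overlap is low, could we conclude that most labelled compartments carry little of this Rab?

Comments: An hour of confinement raises the possibility that cells will react to their preparation. Merely detaching cultured cells with trypsin, for instance, switches off a sensor for the signalling protein TC10. Live, immobilized Tetrahymena can develop apparent multivesicular phagosomes, possibly from stress, which collect FM4-64 and could depress overlap, so affected cells are normally rejected.

Building those bodies requires a living cell, however, and yours are fixed before they meet polymer or coverslip. Low overlap would support your conclusion, provided that fixation preserves both labels. Proceed as drafted.

1. Label, fix, wash and mount.
2. Image every intact cell throughout the hour, capturing both channels in single planes.
3. Threshold each channel separately, and report the share of dye intensity that lies in GFP-positive pixels.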